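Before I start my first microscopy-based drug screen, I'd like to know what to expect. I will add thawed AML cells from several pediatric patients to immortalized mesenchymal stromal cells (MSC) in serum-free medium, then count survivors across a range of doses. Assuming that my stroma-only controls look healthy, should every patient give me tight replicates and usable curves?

Most will, but some samples added in fresh medium detach the stroma, leaving clumps, low MSC counts, and scattered replicates. Your stroma-only controls will still look healthy, so inspect the cocultures before dosing and at readout.

Distrust potencies from strongly detached cultures. Repeat those samples alongside fresh medium, suspending the cells in medium conditioned on MSC for three days and adding it as one third of the final volume. Expect markedly less detachment, with occasional failures, and matching drug responses where both layers hold. Use the curves from intact cocultures.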